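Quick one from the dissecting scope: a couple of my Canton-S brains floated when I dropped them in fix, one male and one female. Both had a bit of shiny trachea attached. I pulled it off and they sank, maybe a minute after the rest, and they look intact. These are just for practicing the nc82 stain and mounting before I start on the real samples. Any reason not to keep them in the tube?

No, keep them in. The shiny tracheae were full of air, which is why the brains floated, and pulling them off was the right fix. A minute's delay won't matter in a typical fixation of 20 minutes or longer, so process them with the rest and don't add extra time.

Since this is a practice run, these habits are worth building for the real samples:

1. Remove the silvery air sacs while the brain is still in the dissecting dish, especially at the back and around the optic lobes. They come away more easily before fixation, and leftovers can obscure the image. Leave a stubborn strand if pulling it would tear the tissue.
2. Check that everything has sunk once it's in fix. A gentle flick usually frees a brain caught at the surface, and one that floats throughout may stain unevenly.
3. Let the brains settle before each solution change, leave a little liquid above them, and look in the pipette tip before emptying it. Rinsing tips in PBT first stops brains sticking to the plastic.
4. Mount with spacers, such as a No. 1 coverslip on either side, so that the top coverslip doesn't flatten the brains.

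When you image them, a good nc82 stain will show crisp antennal lobe glomeruli and a clearly defined central complex in the middle of the stack. I wouldn't expect you to be able to pick out the two that floated.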